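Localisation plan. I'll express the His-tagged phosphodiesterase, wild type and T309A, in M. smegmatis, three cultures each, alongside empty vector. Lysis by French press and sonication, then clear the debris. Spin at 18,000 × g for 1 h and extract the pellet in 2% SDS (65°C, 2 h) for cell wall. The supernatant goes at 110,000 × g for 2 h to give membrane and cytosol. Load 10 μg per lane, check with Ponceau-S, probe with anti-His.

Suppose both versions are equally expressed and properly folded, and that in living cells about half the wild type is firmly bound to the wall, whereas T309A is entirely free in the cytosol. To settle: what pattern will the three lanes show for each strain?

The main concern is that unwashed pellets retain cytosol, so a soluble protein could appear in the wall or membrane. As a rough estimate, a drained pellet traps a few percent of the supernatant. If the wall fraction contains a tenth to a fifth of total protein, equal loading magnifies that contamination, giving a T309A band perhaps a tenth to a third as strong as its cytosolic band. However, the same magnification applies to the bound wild type. The comparison is therefore between about 50% of the enzyme and a few percent, and erasing it would require gross carryover or many unbroken cells. Double disruption followed by clearing makes that unlikely, and rinsing the pellets would reduce it further.

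Loss of bound enzyme is also unlikely to dominate. Firmly attached protein should follow wall fragments into the 18,000 × g pellet, provided the clearing spin is gentle, and hot SDS should release it with the His tag still detectable. Small fragments may reach the membrane pellet.

The wild type should therefore show a strong wall band, little or no membrane signal, and a clear cytosolic band roughly half as intense as the mutant's. T309A should show a strong cytosolic band, with at most faint wall and membrane bands. Empty vector should show no specific band in any lane. Because each lane contains 10 μg rather than equal cell equivalents, the wild-type wall band may well exceed its cytosolic band despite the even split in living cells.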